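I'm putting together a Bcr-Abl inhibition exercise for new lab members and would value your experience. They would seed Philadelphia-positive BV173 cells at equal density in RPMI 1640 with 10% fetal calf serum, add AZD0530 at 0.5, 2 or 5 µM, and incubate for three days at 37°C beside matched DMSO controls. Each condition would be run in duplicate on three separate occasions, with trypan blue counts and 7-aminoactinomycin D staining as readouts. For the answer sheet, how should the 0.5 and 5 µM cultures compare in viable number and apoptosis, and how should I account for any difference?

The 5 µM cultures should have clearly fewer viable cells and a larger apoptotic fraction than the 0.5 µM cultures. I'd expect 0.5 µM to give partial growth inhibition with a smaller rise in death over DMSO, and 2 µM to fall between them. I'd mark students on that order, since exact percentages will vary with the cells and handling.

The reason is that BV173 cells depend on Bcr-Abl for both proliferation and survival. AZD0530, or saracatinib, is an ATP-competitive inhibitor of Abl and the Src family kinases that cooperate with it. It inhibits the purified enzymes at nanomolar concentrations, but inside cells it competes with millimolar ATP, and some is bound by serum proteins. So 0.5 µM should leave appreciable signalling, while ten times as much suppresses STAT5, Ras–ERK and PI3K–Akt output more fully. Cycling slows, survival proteins such as Bcl-xL and Mcl-1 decline, and Bim helps trigger mitochondrial apoptosis. Three days is enough for both reduced division and death to show in the counts.

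I do wonder about calling 7-aminoactinomycin D staining apoptosis, since it really reports membrane permeability and misses the earliest stages. Could that change the ranking? It would take a large excess of early apoptotic cells at the low dose, which is unlikely after three days of continuous treatment. The stain is adequate here, provided students keep shrunken cells inside their scatter gate.

Have them average the duplicates, express viable counts relative to that day's DMSO control, and treat the three occasions as their replicates. For the answer sheet, I'd write: “AZD0530 reduces viable cell number and increases apoptosis in a dose-dependent manner, consistent with stronger inhibition of Bcr-Abl and Src family signalling at 5 µM. Viable number can fall by more than the dead fraction suggests, because surviving cells also divide less.”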